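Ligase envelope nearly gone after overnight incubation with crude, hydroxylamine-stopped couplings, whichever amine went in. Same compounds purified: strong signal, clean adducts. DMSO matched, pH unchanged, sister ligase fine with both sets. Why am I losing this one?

I'd suspect leftover hydroxylamine, which is common to every crude and removed by purification. It can wipe out one protein's signal while sparing a close relative, possibly through destabilisation, oxidation or cleavage. Residual coupling reagent or its by-products come next.

Incubate the ligase with hydroxylamine alone at the carried-over concentration, an amine-free mock with and without the quench, and DMSO. Read immediately, at two hours and overnight. Spin the overnight samples and run supernatant and pellet on a gel: fragments mean cleavage, pelleted protein means aggregation, and soluble full-length protein suggests heterogeneous modification or ion suppression.

If the quench does it, screen this ligase unquenched, provided the unquenched mock leaves it mostly unmodified. Leftover coupling reagent can acylate protein, so include reagent-only wells, reject multiple labelling, and confirm hits and selectivity with purified compounds. If background is heavy or both mocks fail, use less coupling reagent or clean up the crudes by solid-phase extraction. You could also test less hydroxylamine, or a Tris or glycine quench. Failing that, shorten the incubation to whatever the envelope survives.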